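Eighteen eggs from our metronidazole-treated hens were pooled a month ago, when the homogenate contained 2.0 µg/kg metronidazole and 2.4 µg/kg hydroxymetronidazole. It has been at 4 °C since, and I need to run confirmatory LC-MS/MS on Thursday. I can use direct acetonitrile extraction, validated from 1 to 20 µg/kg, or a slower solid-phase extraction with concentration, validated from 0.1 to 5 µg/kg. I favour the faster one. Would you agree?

Use the solid-phase method, because these residues decline substantially in refrigerated egg and your original values no longer describe the pool.

For a month at 4 °C, estimate metronidazole as 2.0 × 0.40 = 0.8 µg/kg and hydroxymetronidazole as 2.4 × 0.25 = 0.6 µg/kg. Both fall below the direct method's range. Adding deuterated standards on Thursday will not compensate for what has already gone.

Divide the pool into single-use tubes and put them at −20 °C today to protect the remainder. Prepare egg-matrix calibrators at 0.1, 0.25, 0.5, 1, 2 and 4 µg/kg. If possible, run replicates against fresh standards before Thursday, and divide by the original values to see how much your pool actually retained. My multipliers have little evidence behind them and serve only for choosing the method.

Report what you measure along with the month at 4 °C, and do not treat a missing peak as proof of original absence. Freeze your next pool on arrival, which should hold both compounds for a month.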